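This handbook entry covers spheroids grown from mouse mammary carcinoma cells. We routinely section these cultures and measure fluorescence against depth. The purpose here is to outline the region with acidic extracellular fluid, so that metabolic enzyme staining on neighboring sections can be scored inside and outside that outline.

1. Choose spheroids of at least 500 µm with minimal necrosis. Small ones may not acidify, and dead tissue disturbs labeling.
2. Give intact spheroids 2 µM fluorescent pH-low insertion peptide (pHLIP) variant 3 for a full 24 hours. Although limited penetration suggests a dark center, inserted peptide appears to be retained, making the core brightest over time.
3. Treat a parallel batch with K-pHLIP. It cannot insert in response to acid, so it reveals adsorption.
4. Wash, fix in 4% paraformaldehyde, and take 5 µm equatorial cryosections, since other planes can miss the core.
5. Subtract background and average in 20 µm depth bins. This should resolve a moderate rim, a dip around 50-100 µm, and a far brighter core.
6. Draw the outline where pHLIP climbs beyond the dip while the control stays low. A simple brightness threshold could include the nonspecific rim.

This pattern is known from one colorectal line, so confirm the zones in mammary spheroids before scoring any enzyme staining.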